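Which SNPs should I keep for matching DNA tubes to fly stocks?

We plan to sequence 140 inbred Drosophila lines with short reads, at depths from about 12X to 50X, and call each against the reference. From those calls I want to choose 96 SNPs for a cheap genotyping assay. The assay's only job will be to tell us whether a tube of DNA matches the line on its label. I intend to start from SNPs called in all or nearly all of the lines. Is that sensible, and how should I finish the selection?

Best answer: Yes, start with those SNPs.

Requiring calls in nearly every sample causes trouble when the surviving sites are used to estimate nucleotide diversity or divergence. In haploid fly genomes called one at a time from short reads, sites with missing calls are disproportionately variable, so removing them sharply lowers diversity. Requiring every genome in a large panel also makes each one look most closely related to the reference. Someone estimating those quantities should plot distances against depth with and without the requirement.

Your assay only has to match a tube to a line. For that you need markers that give an answer reliably and tell the lines apart, and they need not represent the genome's variation. You can discard most of the SNPs, whatever caused their missing calls, and still have plenty from which to choose 96.

1. Mask low-quality genotypes in each line, and keep biallelic SNPs called in all or nearly all lines.
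2. Remove candidates in repeats and those with other variants under the assay's primers or probes.
3. Prefer SNPs at which both alleles are common among your lines, because these separate the most pairs.
4. Spread your choices across the chromosomes so that tightly linked markers do not repeat the same information.
5. Count the chosen markers that differ between every pair of lines. Swap in others where a pair is so alike that one failed or mistaken genotype could confuse them.
6. Run the assay on DNA of known identity, and replace markers that fail or disagree with the sequence calls.
7. Score each tube against each line as matching genotypes divided by markers typed in both. Investigate any tube that matches its label poorly or matches another line better.

Keep your call-rate requirement and go ahead with the panel.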